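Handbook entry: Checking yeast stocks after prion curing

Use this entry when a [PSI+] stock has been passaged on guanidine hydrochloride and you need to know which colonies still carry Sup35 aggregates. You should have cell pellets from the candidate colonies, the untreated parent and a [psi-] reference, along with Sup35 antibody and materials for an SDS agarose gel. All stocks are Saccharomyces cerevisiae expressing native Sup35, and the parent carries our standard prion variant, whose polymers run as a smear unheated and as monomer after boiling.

Unfamiliar prion domains need both boiled and unheated lanes scored, because their amyloids may withstand boiling or enter the gel only after it. This variant is known to migrate unheated and dissolve with heat, so use conventional scoring.

1. Lyse the cells and clear at 1,600 g for 10 minutes. Harder spins can remove the aggregates you want to detect.
2. Add sample buffer to give 1% SDS and 50 mM DTT in Tris-acetate-EDTA with glycerol. Leave for 7 minutes at room temperature, which disperses ordinary complexes but spares prion polymers.
3. Boil an extra aliquot of the parent for 7 minutes to confirm the expected collapse. The candidates need no boiled lanes, since heating would only erase their smears.
4. Run the candidates beside the parent and reference on 1.8% agarose with 0.1% SDS, then blot for Sup35. The controls locate polymer and monomer.
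5. Score an unheated smear as prion retained and monomer alone as no prion detected. Repeat blank lanes, because they may reflect failed lysis or transfer.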